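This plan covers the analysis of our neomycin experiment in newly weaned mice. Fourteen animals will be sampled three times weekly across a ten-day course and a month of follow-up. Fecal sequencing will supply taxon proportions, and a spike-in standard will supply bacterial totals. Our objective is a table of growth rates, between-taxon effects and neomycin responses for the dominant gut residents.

Proportions result from dividing reads by their sum, which hides any collapse in bacterial numbers. We will therefore compute the variance of totals divided by their pooled mean. Should it reach about 1, our table will omit log-ratio Lotka-Volterra growth rates. Load enters only through interactions, yet growth can diverge entirely from absolute estimates, with interactions staying fairly close and drug responses closest. As this pattern is thinly documented, we will correlate relative and absolute ridge coefficients class by class, after expressing both as differences from one reference taxon.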